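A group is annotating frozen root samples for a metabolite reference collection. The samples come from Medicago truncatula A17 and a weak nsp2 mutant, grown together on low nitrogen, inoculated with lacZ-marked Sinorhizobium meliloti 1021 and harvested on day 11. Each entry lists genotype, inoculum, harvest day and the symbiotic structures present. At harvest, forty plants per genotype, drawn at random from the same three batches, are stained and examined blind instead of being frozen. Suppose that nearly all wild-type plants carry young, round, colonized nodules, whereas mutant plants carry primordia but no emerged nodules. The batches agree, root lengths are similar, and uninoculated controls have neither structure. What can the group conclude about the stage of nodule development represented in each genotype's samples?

The stained plants show young, colonized nodules in the wild type and only primordia in the mutant, so the natural reading is that the frozen samples represent those two stages. Since the examined plants were drawn at random from the same batches on the same day, they should be good stand-ins for the frozen ones.

If that description later proved misleading, the likeliest reason would be that the weak nsp2 allele slows development without stopping it. Primordia seen on day 11 might become nodules a week later, and a single harvest cannot distinguish delay from arrest. But the entries record only which structures were present at harvest. Whatever those primordia might have become, they were primordia when frozen, so a later time point would not change the annotation.

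Mistaken identity would matter more, because early lateral roots can resemble nodule primordia. However, uninoculated plants also make lateral roots, and none was scored as having these structures. Together with blind examination, that makes confusion unlikely. Similar root lengths argue against generally stunted mutants, and agreement across three batches argues against one poor inoculation.

Could a few frozen mutant roots carry an emerged nodule? They could, since finding none in forty plants is compatible with a frequency of several percent. That is an ordinary limit of sampling and leaves the representative stage unchanged. Colonization also needs no stronger interpretation here, as lacZ staining locates the bacteria without showing whether they fix nitrogen.

I would go ahead and annotate the wild-type samples as roots bearing young, round, colonized nodules at day 11, and the mutant samples as roots bearing nodule primordia, with no emerged nodules observed at day 11. Note in each entry that staging came from forty companion plants per genotype, and keep the wording descriptive, without calling the mutant arrested. I am highly confident that this fairly represents what is in the freezer, and the group needs no further experiment to enter it.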